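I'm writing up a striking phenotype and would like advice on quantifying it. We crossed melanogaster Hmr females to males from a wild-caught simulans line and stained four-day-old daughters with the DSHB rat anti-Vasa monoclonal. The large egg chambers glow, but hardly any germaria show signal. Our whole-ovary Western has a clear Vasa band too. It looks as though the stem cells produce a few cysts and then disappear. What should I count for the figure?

Hold off on the figure, because your antibody could produce that picture with the stem cells still present. It reacts with melanogaster Vasa and not with simulans Vasa. Early hybrid germ cells, up through stage 3, can display just the simulans form. Later melanogaster expression would explain both your glowing chambers and your band.

The essential fix is to stain more daughters with a polyclonal that you have tested successfully on germaria from each parent. Tune the exposure on hybrid tips, which may be dim. Keep the monoclonal in another channel and record the percentage of polyclonal-positive germaria it misses. This timing has been described in just one cross, so your wild line needs that test.

Back up the remaining negatives with Traffic jam for soma and alpha-spectrin for spectrosomes and fusomes. A stem cell must have both a spectrosome and a place in the niche. Then plot occupied germaria out of all those scored, giving the antibody and ovary selection in the legend. Much loss may prove real, but so far you have shown only a lack of detectable melanogaster Vasa.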